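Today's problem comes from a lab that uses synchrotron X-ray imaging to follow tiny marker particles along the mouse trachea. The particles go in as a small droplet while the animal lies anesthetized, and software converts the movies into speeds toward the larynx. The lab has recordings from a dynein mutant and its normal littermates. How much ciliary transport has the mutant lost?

These movies can't tell us, because exhalation also moves mucus. Even with motionless cilia, expect around four-fifths of normal clearance. Nor can you subtract that share, since airflow adds little when cilia work. So euthanize by anesthetic overdose, hold the body at 37°C, and immediately deposit particles and image. Healthy transport largely continues, while transport without working cilia stops. Divide mean mutant speed by mean control speed, both measured after death. Laboratories disagree about this airflow effect, so check your setup with normal and known immotile mice, alive and euthanized.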